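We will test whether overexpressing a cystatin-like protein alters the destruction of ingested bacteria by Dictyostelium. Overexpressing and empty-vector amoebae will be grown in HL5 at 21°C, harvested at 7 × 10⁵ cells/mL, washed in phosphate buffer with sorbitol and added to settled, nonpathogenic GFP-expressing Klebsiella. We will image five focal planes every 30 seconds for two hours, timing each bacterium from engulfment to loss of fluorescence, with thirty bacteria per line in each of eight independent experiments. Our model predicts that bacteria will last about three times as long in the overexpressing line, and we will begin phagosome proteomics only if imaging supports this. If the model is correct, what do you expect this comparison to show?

The measurement is the interval between engulfment and the disappearance of GFP fluorescence, while the proposed effect comes from a protein that may inhibit cysteine proteases. The forecast depends on whether that interval tracks how long the bacterium lasts.

GFP can go dark through acid quenching as well as digestion, and Dictyostelium phagosomes become very acidic soon after closure. If the GFP were exposed on the bacterial surface, I would mostly be timing acidification, and a protease inhibitor might change nothing. Here it should be in the cytoplasm, where an intact bacterium buffers it against the surrounding acid. Fluorescence should collapse when the envelope or its pH control fails, which makes it a reasonable marker of killing.

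That also limits the interpretation. Slower digestion of bacteria that are already dead and dark would be invisible. The model, however, predicts that the bacteria themselves last longer, which I take to mean that they stay intact longer, and this should postpone quenching too.

Other causes of disappearance seem less troublesome. Five focal planes should keep most bacteria in view, and bleaching should be gradual and shared by uningested neighbours. Autofluorescence from HL5 is unlikely to resemble a bright rod followed from engulfment. Different uptake rates should not distort the comparison, because each bacterium has its own starting time.

I expect a harmless Klebsiella to lose fluorescence within minutes to a few tens of minutes in control cells. Thirty-second sampling resolves that, and two hours leaves room for a tripling. Eight independent experiments should comfortably expose so large a shift despite wide variation among individual bacteria.

If the model is correct, I expect the overexpressing line to show a clearly delayed loss of fluorescence, with a median roughly three times that of the empty-vector line, and I would proceed to proteomics on that result. I would retain bacteria still glowing at the end as censored observations and compare the lines by experiment. I am fairly confident in this forecast, although the delay alone would not prove that protease inhibition caused it.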